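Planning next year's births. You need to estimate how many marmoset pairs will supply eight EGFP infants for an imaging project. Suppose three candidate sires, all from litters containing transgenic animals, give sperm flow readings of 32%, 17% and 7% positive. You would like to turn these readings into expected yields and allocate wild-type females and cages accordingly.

Run transgene PCR on each male's sperm DNA before forecasting anything. A non-carrier with a transgenic littermate can read about one-third positive by flow with PCR-negative sperm, whereas a founder reading below a tenth can transmit. Your 32% male could occupy a cage all year and contribute no transgenic infants.

Excluding dead cells, doublets, round cells and debris does not cure this. Sperm can brighten as a single population in carriers and non-carriers, so the gated fraction is no transmission rate. The source of the false signal remains unsettled.

1. Control the sperm PCR. Amplify a host gene to show that the DNA is usable, wild-type DNA to reveal spurious products, and diluted carrier DNA to show sensitivity.
2. If you repeat flow, use the ejaculate sampled for PCR. Set the gate on two or three wild-type males that had no transgenic littermate.
3. Culture skin fibroblasts, freeze and thaw them, and reculture for at least 5 days. Then test for the transgene and beta-actin. Blood and untreated skin cannot confirm carriage, because littermate cells routinely make both positive in non-carriers.
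4. Check depletion. One way is to treat cultures from females with male littermates identically and confirm that they lack SRY.
5. Leave any male with fluorescent but PCR-negative sperm out of the forecast. He is a probable non-carrier, although rare transmission isn't ruled out.
6. Budget for genotyping infants. Screen blood or untreated skin by PCR, accept negatives, and retest positives as in step 3. In founder by wild-type crosses, expect to lose about a third of initial positives. Don't discard infants for dark fibroblasts, which you should expect in roughly nine in ten carriers with the human ubiquitin C promoter.

Allocate females only to males positive in both sperm and treated fibroblasts, and revise the number of pairs as their confirmed offspring accumulate.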